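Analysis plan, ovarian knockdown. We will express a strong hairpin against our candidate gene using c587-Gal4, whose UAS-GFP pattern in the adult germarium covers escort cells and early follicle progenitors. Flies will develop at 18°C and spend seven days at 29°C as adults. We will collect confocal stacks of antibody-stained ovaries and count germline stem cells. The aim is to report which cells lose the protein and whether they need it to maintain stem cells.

A hasty report would call this knockdown escort-specific and list cap cells as unaffected. Gal4 activity too faint to show GFP may still supply enough hairpin for silencing, and c587 is also active in larval somatic precursors. We therefore expect reduced or undetectable protein in cap cells despite cool rearing, alongside depletion in escort and early follicle cells. Germ cells should be spared. Retention in the terminal filament is presumed but unverified.

The cap cell expectation rests on qualitative evidence from few proteins, so we will test it:

1. We will stain knockdowns and controls on the phenotyping schedule, and also just before the shift.
2. We will identify cap and escort cells by PZ1444, position and shape.
3. For each cell type, we will divide background-subtracted knockdown intensity by background-subtracted control intensity. Germ cells, if they express the target, will be the staining reference.
4. We will repeat with an independent hairpin.

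Stem cell loss will be attributed to all depleted populations together, unless another driver or cell-specific rescue, validated by staining, separates them.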